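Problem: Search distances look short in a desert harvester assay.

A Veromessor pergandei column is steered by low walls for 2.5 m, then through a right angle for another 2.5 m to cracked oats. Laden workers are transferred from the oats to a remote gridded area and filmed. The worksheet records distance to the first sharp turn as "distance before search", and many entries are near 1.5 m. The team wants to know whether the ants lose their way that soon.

**Likely cause:** The worksheet may be recording the change from the outer leg to the inner one. Workers can make this change away from all pheromone and known landmarks, often somewhere around half to three-quarters of the way to the corner. Distance alone cannot show that they are lost.

**Remedy:**

1. Recover about five minutes of each path, and divide it where the course shifts by over 60° for 20 cm or longer.
2. Read each piece's direction from the point where that piece begins.
3. Test the directions after turn one for clustering with Rayleigh's Z = nr², using the number of workers, n, and their mean resultant length, r.
4. If they cluster, look for the inner leg's nestward bearing within the mean's 95% confidence limits. A match favours route retracing. Check for direct homing with a paired circular test against each worker's bearing from its turn to the fictive nest.
5. Continue through later pieces, and move the search label to where directions become uniform.

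**Limits:** Small samples can mask clustering, and this behaviour has been checked in few colonies. If filming stopped at the turn, relabel it "reorientation" and record longer paths.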